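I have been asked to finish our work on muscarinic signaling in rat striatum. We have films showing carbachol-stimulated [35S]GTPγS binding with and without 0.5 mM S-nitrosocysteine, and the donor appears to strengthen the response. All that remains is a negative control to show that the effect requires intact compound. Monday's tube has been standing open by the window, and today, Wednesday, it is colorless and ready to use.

Before I label that tube a control, what do I know about it? The S-nitrosocysteine is gone, but its breakdown products remain. Stock aged this way can wipe out nearly all receptor-stimulated binding, the opposite of the fresh muscarinic effect. Dividing by that collapsed response would give me a spectacular, meaningless enhancement. The evidence is only qualitative and the culprit is unidentified, so I need to test my own tube.

I will run it as a separate group beside untreated sections, pH-matched vehicle and donor made just before use. Each group gets its own basal measurement, and I will express agonist minus basal as a percentage of the same difference in untreated tissue. I will also test lysophosphatidic acid and adenosine A1 responses. Fresh donor largely spares A1, so if everything vanishes, the tube is disqualified.

For specificity, I want the fresh effect erased by 1 mM dithiothreitol during labeling, reproduced by fresh S-nitrosoglutathione, and absent with nitroprusside and 8-bromo-cGMP. That would support S-nitrosylation while leaving S-thiolation open.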